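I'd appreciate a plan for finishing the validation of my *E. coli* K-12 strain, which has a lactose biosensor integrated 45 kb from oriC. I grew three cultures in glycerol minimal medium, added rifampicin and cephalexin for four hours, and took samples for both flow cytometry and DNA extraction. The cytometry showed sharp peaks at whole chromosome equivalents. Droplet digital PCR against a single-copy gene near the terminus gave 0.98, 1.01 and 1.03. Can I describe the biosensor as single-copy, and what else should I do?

Yes, your data support one copy, and you can keep your reference gene.

An origin-proximal insert measured against the terminus reads high when the extracted chromosomes are partly replicated. Slow growth does not prevent this, so for an actively replicating culture I would ask for a neighboring reference and a wild-type bias measurement. Your treatment removed the cause. Rifampicin blocked new initiation while existing forks finished, and the sharp cytometry peaks show that they did finish. Cephalexin left some cells with several complete chromosomes, but that raises both targets equally.

Finish with the standard analysis:

1. Inspect the droplet plots. Exclude wells with low droplet counts, poorly separated clusters or almost no negative droplets.
2. Check your controls. Water should be negative in both channels, and the parental strain should be positive only for the reference.
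3. Calculate λ = −ln(negative droplets/total droplets) separately for the biosensor and the reference.
4. Divide λ_biosensor by λ_reference for each culture. Report the three values and their mean, which is about 1.01, without adjustment.
5. Make sure that the DNA was fragmented in a way that would separate tandem copies. If it was not, repeat the run after digestion with an enzyme that cuts between potential repeats and outside both amplicons.
6. Amplify across the entire insertion with primers beyond the homology arms. Confirm the expected product size and the absence of the empty-site band.
7. Sequence that product to verify the junctions and the biosensor itself, since a count says nothing about mutations.

In your methods, state the positions of both targets and describe the drug treatment and cytometry, so that readers can see how the DNA was obtained. Once the structure is confirmed, freeze the strain as a verified single-copy integrant.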